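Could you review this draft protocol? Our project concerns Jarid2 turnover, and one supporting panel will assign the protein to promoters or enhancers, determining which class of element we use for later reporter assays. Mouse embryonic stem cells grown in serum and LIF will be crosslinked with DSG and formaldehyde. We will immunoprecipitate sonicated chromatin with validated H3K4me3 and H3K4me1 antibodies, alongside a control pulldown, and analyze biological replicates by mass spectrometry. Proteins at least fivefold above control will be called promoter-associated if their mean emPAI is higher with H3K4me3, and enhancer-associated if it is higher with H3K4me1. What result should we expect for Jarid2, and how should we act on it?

The expectation starts from Jarid2's biology. It is an accessory subunit of PRC2, and in mouse embryonic stem cells grown in serum and LIF it concentrates at CpG island promoters of developmental genes. Many are bivalent, carrying H3K27me3 with modest H3K4me3. The question is whether the proposed rule would recover that location.

Dual crosslinking should retain Jarid2, validated antibodies make cross-reactivity unlikely, and the control pulldown removes nonspecific binders. Although emPAI is coarse, comparing a protein with itself largely cancels differences in peptide detectability. Jarid2 could plausibly pass the fivefold threshold in both pulldowns.

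However, the two pulldowns do not simply sample promoters and enhancers. H3K4me3 is strongest at active promoters, where PRC2 is scarce, so Jarid2-bound fragments will be a small share of that material. H3K4me1 marks enhancers but also flanks promoters and occurs across many bivalent regions, overlapping the broad domains that PRC2 occupies. Promoter-bound Jarid2 can therefore be recovered with either antibody. The antibodies also differ in yield and the resulting samples in complexity, both of which shift emPAI regardless of where Jarid2 sits. Replicates would reproduce these biases, and the control pulldown would not correct them.

Jarid2 should thus be expected in both samples, with no dependable ranking, and it could well be called enhancer-associated while residing mainly at promoters. Although this is only a supporting panel, that error would send all the later reporter work to the wrong class of element.

The risk of misassignment is too high to let the emPAI comparison decide. The panel should instead use existing Jarid2 ChIP-seq data from serum and LIF cells, classifying peaks by distance from transcription start sites. Reporter elements should then be chosen from directly bound sites, which will most likely be bivalent CpG island promoters.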